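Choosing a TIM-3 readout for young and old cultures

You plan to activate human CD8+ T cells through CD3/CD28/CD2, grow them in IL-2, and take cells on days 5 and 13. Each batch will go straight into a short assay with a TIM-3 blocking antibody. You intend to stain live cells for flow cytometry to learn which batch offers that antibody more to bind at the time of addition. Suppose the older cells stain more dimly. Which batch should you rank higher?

The blocking antibody will be added to intact cells, so the quantity you need is the TIM-3 exposed on their outer membrane at that moment. Live-cell staining measures exactly that.

Comparing culture ages does cause trouble when the claim concerns overall expression. In these cultures, surface TIM-3 drops from day 4 to day 14 even as message relative to 18S and total protein relative to actin climb, and older effectors keep more of their TIM-3 inside. Such a claim needs an immunoblot alongside the stain. For your purpose, a blot would count protein that the antibody cannot reach. Whatever makes the older cells dimmer, they present less target per cell.

Stain a sample of each batch on ice just before the assay, keeping the cell number, antibody amount and cytometer settings the same. Gate on live single cells, subtract background, and compare median fluorescence. If the day 5 cells are brighter, rank them higher for accessible TIM-3 and proceed with the blockade assay.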